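Aluminum fluoride sharply dims fluorescein attached to an ion pump. The dye is there to report the pump's shape, so the dimming suggests a new conformation. Yet the reagent seems to affect the dye itself, possibly by reacting with it. Controls that omit either dye or fluoride reveal nothing.

More generally, a treatment can alter the means of observation, and the change then gets credited to the thing observed.

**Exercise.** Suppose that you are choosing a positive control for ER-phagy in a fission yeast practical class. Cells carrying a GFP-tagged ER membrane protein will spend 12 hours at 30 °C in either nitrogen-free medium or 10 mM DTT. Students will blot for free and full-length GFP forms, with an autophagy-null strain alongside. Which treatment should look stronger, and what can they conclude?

**Solution.** Here too, something stands between the event and its signal, and a treatment that disturbs it will seem to change the event. ER delivery corresponds to the pump's shape, GFP release by vacuolar proteases to the dye's glow, and DTT to aluminum fluoride. The chemistry differs, since the suspected target is an enzyme. DTT inhibits vacuolar proteolysis in budding yeast, although this is unproven in fission yeast.

Expect starvation to look stronger, even if DTT captures more ER. The null strain cannot expose this, because its readout also depends on cleavage.

Students cannot rank the treatments from this blot, since it may underestimate DTT enough to invert the order. Supply electron micrographs of untreated, starved and DTT-treated *fsc1Δ* cells, whose autophagosomes cannot fuse with the vacuole, fixed with 1% glutaraldehyde and 4% potassium permanganate. Have the class count double rings, meaning autophagosomes with membrane cargo, in over 50 cells per condition and compare the numbers per cell.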